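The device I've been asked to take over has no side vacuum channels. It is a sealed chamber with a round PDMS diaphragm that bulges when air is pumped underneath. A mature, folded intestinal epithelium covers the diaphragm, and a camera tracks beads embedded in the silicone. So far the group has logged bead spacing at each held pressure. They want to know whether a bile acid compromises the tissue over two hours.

Each logged spacing arises when pressure balances the elastic resistance of diaphragm and cells together. Nearly all that resistance is silicone, so I could lose the tissue and see the same number. During motion, damping matters too. Treating the layers as parallel springs k and dampers η gives τ ≈ (η_device + η_tissue)/(k_device + k_tissue). That mechanism is an interpretation, but it explains how negligible stiffness can accompany a recoil about half again as long. Since my pump controls load, the quantity I want is the retardation time, τ_c.

First I'll plot steady strain against pressure. Bulging diaphragms can be nonlinear, and I need a range where the plot is straight.

Next I'll hold about 10% strain, or less if linearity demands it, wait for a plateau, and dump the pressure. Thirty frames per second for six seconds should do. The dome moves vertically, so I must keep the beads in focus and use those near the apex.

I'll calculate strain as (spacing − resting spacing)/resting spacing, discard any instantaneous jump, and fit ε(t) = ε_rest + A·exp(−t/τ_c). Patterned residuals would make me question the fit. I'll repeat the releases before and during exposure, with untreated devices alongside for the full two hours.

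The step I can't skip comes last. I'll trypsinize for about an hour, confirm that the diaphragm is bare, and measure again through the same valve and tubing. Otherwise I can't separate the cells' contribution from PDMS response and escaping air. Controls should hold steady above this baseline, while damaged tissue should approach it. I'll compare with junction images from parallel devices, and I won't report a tissue modulus, because τ_c describes the whole assembly.

Experience elsewhere is mixed, and this geometry needs its own calibration. I'll start by checking that covered and stripped diaphragms differ by more than release and device scatter. If they match, I'll examine maturity and venting speed.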